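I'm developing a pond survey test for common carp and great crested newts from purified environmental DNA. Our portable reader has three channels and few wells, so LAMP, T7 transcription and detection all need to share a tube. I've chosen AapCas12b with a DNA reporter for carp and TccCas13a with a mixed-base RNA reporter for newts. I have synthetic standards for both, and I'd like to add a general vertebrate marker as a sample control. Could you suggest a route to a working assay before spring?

Run a strong carp standard alone in your full mixture, and keep TccCas13a for newts only if their channel matches the blank. Different reporter chemistries do not guarantee separate signals. Carp-activated AapCas12b can digest mixed-base RNA, putting newts on your map where none live. Template-free controls never trigger this activity. Findings vary among laboratories without a known explanation, so your own test decides.

Alongside that run, challenge every reporter, including poly(U), with each activated enzyme at assay temperature, each against its own no-target reaction. The Cas12b tubes need roughly 100 nM enzyme and guide, plenty of target and 1 µM reporter in amplification buffer.

Should carp light the newt channel, switch newts to HheCas13a and poly(U), an RNA that AapCas12b spares, and read carp with poly(T). HheCas13a can fail in a single tube, so try several primer sets and guides and commit only after seeing a usable signal. Neither BrCas12b nor its engineered variant avoids RNA cleavage.

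In that layout, TccCas13a and the mixed-base reporter carry only the vertebrate control. Carp will light it too, which is acceptable because carp DNA itself shows that you recovered vertebrate DNA. Treat a tube with no signal anywhere as invalid.

Next, combine 80 nM of each enzyme–guide complex with 4 µM DNA reporter, plus 2 µM mixed-base reporter and 1 µM poly(U) as needed. Incubate for an hour at 56 °C. Use less poly(U) if TccCas13a's modest activity on it raises the newt signal.

Finally, test a blank and all standards singly and in every combination. For each channel, calculate (signal − blank) / (highest signal − blank). Abundant carp must give a baseline newt reading. Replace the reporter if a stray signal depends on active Cas12b and remains when Cas13a is omitted.

Support for three channels is limited to clean DNA at 56 °C. Rescreen reporters for other temperatures, buffers or Cas12 enzymes. Unpurified pond samples and scarce newt DNA amid abundant carp each need their own validation.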